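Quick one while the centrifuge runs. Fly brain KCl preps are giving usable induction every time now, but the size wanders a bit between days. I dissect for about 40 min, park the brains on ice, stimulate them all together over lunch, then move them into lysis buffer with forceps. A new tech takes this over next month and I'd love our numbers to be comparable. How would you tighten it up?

I'd fix the timing first, since the wait on ice and a stimulation that lasts as long as lunch are your likeliest sources of drift. The prep works, so keep the changes small.

- Time the stimulation exactly. Use your usual duration, or 90 minutes if it has never been fixed. The KCl response is still building at an hour, so a short lunch can cost you signal. Stagger samples by two minutes so each gets the same exposure.

- Standardize the cold step. Cap dissection at 40 minutes, deal brains alternately into control and KCl groups, and allow a fixed 30 minute recovery in saline. A new tech will be slower, so have them do fewer brains in the same window.

- Hold the temperature. Recover and stimulate at 25°C with prewarmed solutions, because the bench varies between days.

- Drop the final forceps transfer. Keep each pool in one tube, remove the saline with a fine tip, add lysis buffer, homogenize and freeze. This stops every brain together and depends less on the operator. Small mesh baskets help with solution changes if you tend to aspirate brains.

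- Keep the inputs constant. Fix age, sex, time of day, anesthesia, volume and brain number (eight to ten per pool is reasonable), and make both salines from the same stocks.

Run a matched saline control every day and calculate induction against it. Also freeze single-use aliquots of one large cDNA pool for every plate. If that calibrator moves, look at the qPCR. Otherwise, plot control and stimulated delta Ct separately, because a wandering fold change is often a wandering baseline. You can check that in your existing data today.

Make the changes now and run them three times yourself, as they may shift your average. Then do three days side by side with the tech, using the same flies and solutions and logging actual times. Agreement within about half a cycle, with neither of you consistently higher, is a sensible target. Some daily variation will remain, so keep key comparisons within a day and include day in the analysis.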